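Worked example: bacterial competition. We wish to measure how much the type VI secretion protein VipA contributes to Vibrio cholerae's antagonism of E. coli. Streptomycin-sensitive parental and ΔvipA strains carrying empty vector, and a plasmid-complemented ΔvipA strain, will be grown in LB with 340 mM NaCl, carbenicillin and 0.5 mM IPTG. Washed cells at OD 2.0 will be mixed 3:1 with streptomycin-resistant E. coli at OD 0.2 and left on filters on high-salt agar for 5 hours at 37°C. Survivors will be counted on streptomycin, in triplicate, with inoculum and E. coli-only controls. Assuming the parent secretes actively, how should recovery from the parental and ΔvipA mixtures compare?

This kind of assay relies on dense contact on a surface, a susceptible prey, and selection that counts only that prey. Your materials meet those requirements. The filter holds the cells together, ordinary laboratory E. coli lacks immunity to the Vibrio effectors and tolerates 340 mM NaCl, and streptomycin removes your sensitive Vibrio. If 3:1 refers to volumes, the starting ratio is roughly 30:1 by optical density, so most prey cells will touch an attacker.

One possible concern is that deleting vipA, or expressing it from a plasmid, changes Vibrio growth and therefore competition for nutrients. VipA is a sheath component that is dispensable for growth, however, and your strains share the vector, medium and starting density. They also start crowded, with limited room for further growth. Modest differences might shift E. coli recovery by roughly a few fold, whereas active type VI killing usually shifts it by orders of magnitude. Crowding is unlikely to account for that gap.

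Carbenicillin carried over from the cultures could also harm the prey. Washing removes most of it, the Vibrio beta-lactamase degrades it, and all three strains are treated alike, so it should not create a difference. Just keep it out of the competition agar, and include IPTG there to maintain complementation.

You should recover far fewer E. coli from the parental mixture than from the ΔvipA mixture, as a rough estimate a hundredfold to ten-thousandfold fewer, with the exact size depending on the strains. The ΔvipA mixture should approach the E. coli-only control, though it may fall somewhat below it through ordinary competition. Complementation should bring recovery back towards the parental level. Report the log difference between the parental and ΔvipA mixtures as the VipA-dependent antagonism, with any fall below the inoculum count demonstrating net killing.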